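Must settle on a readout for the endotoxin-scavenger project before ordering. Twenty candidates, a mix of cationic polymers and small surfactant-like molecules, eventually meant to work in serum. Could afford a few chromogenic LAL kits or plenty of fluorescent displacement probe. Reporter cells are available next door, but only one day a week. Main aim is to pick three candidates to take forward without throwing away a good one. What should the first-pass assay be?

I'd use the reporter cells, in serum, as the first pass. Twenty candidates fit into one session, and you measure the neutralization you actually need. Probe displacement favors charge and can miss good neutralizers or promote compounds that albumin mops up, while polymers and surfactants often interfere with LAL.

Confirm that the cells respond through TLR4, and use the first week to find an LPS dose giving about 80% of maximal signal, often 0.1 to 10 ng/mL. Then test each candidate at 0.1, 1, 10 and 100 µg/mL in duplicate, which takes about three 96-well plates with controls. Preincubate with LPS for 30 minutes in medium containing 10% serum, add to the cells, and read after 6 hours for luciferase or overnight for secreted phosphatase. Include LPS alone, medium alone and polymyxin B on each plate.

Measure viability in the same wells, because dead cells look like excellent scavenging. Retest the best six to eight in more serum, ideally human, adding a TNF-α stimulus without LPS to expose nonspecific inhibition. Choose your three on the gap between potency and toxicity, keeping at least one from each chemical class if it's close.

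Buy a little probe to confirm binding and skip the LAL for now. If cell access falls through, use displacement to rank within each class and cut generously. Compare the surfactant-like molecules on the rising part of a dilution series, since their signal can fall again at high doses and make a good binder look weak.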